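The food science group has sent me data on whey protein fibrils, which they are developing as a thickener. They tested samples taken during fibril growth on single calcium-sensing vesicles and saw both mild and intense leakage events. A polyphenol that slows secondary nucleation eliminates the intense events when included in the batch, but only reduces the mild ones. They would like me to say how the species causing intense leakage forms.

An event is recorded only when an oligomer has formed and is still able to breach a membrane. The polyphenol could interfere with either requirement. Slowing secondary nucleation should leave some production, so total silence makes me suspect that it inactivates existing particles, which could well be primary products.

I will split the events by influx size and plot each population against fibril mass, starting early in the lag and using several protein concentrations. Treated batches get compared at their own half-times. I also need a batch with about 2% seeds and little remaining lag, and another with a secondary-nucleation inhibitor chemically unlike the polyphenol. If the intense species arrives ahead of fibrils, is sparse after seeding and persists with the other inhibitor, I will call it mainly primary. The opposite pattern would support secondary formation. Mixing polyphenol into preformed aggregates will test inactivation directly.

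This reasoning comes from Aβ42 and synthetic vesicles, and whey may behave differently. Until my checks agree, I can tell the group only that the intense activity disappears and its source is unknown.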